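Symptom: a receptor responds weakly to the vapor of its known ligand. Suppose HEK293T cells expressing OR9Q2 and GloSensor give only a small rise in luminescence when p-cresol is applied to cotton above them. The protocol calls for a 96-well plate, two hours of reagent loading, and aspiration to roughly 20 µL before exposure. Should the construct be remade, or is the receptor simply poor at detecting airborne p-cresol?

Vapor responses in this assay shrink when the medium is thinned. Expect a peak at 20 µL to be about two thirds smaller than one at 50 µL, even though aspirating seems as if it should help the odorant arrive. A small rise under these conditions is therefore no reason to blame the construct or the receptor.

To correct it, load a fresh plate and leave 50 µL in each well. Measure that amount with a pipette, and match it in the unstimulated wells and all other controls, since uneven volumes can imitate receptor differences. Position the cotton above the liquid, allow 20 minutes for equilibration, and apply the same p-cresol dose as before. Subtract the unstimulated signal from each reading at the corresponding time.

Include a few wells with forskolin on the cotton. It cannot travel as vapor, so a signal there reveals liquid transfer and calls for repositioning the cotton.

Keep the present construct, and replace the aspiration step in the protocol with an instruction to leave 50 µL throughout the plate.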